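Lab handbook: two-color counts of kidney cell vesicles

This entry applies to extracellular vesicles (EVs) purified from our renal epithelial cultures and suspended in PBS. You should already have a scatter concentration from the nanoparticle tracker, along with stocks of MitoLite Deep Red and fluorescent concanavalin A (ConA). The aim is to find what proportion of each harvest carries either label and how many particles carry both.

Steps 3 to 5 matter most. Never premix these dyes: despite their separate targets, ConA can all but eliminate MitoLite detection when they go in together.

1. Titrate each dye by itself. Choose levels without saturation or particles in dye-only blanks, since both distort counts.
2. Set aside unstained, single-stained, simultaneous and sequential aliquots from one preparation before any series. Match volumes, dye concentrations and exposure times so that differences reflect interference.
3. For sequential staining, mix 1 µL of MitoLite working solution with 10 µL of EVs at about 1 × 10¹⁰ particles/mL. Leave it in the dark at room temperature so that labeling proceeds without ConA. One hour is a reasonable but unoptimized choice.
4. Add 1 µL of ConA working solution without washing. At about two hours in total, dilute to 1 mL with PBS for tracking, and measure scatter and both colors.
5. Calculate each channel's positive fraction (fluorescent concentration / scatter concentration) and retention (dual-stained fraction / single-stained fraction), because some interference can persist. You may lose up to about a third for MitoLite and a quarter for ConA. If loss exceeds replicate variation, lengthen step 3 or cut back ConA.
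6. Compare scatter sizes and counts with the unstained aliquot. Fewer, larger particles suggest aggregation.
7. Treat an extra stained aliquot with 0.5% NP-40 for 30 minutes before dilution. Colocalization on membranes should disappear. Much ConA signal can survive, so ConA alone does not identify a vesicle. As a glycan binder, it does not prove endoplasmic reticulum origin either.
8. State double positives as a fraction of each channel, because those totals can differ severalfold.

Support is limited to this pair and two EV sources in one laboratory, with no second technique or reported test of the reverse order. Repeat the retention check whenever the source or dyes change.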